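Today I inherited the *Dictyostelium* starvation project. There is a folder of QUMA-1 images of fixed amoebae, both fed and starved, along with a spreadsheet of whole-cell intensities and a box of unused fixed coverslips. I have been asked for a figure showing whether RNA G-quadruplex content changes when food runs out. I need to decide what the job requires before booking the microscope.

What catches my eye is the genome, which is nearly 80% A/T, much like that of *P. falciparum*. In that parasite, fixed cells give substantial nuclear, DNase-sensitive QUMA-1 staining, despite the dye's RNA selectivity in human cells. Perhaps DNA quadruplexes outshine scarce RNA ones. The explanation is unproven, the evidence is thin, and my amoebae may differ. Still, this spreadsheet could overstate RNA, and a shift in DNA content could pass for a starvation response.

I will permeabilise spare coverslips from both conditions and allow an hour at 37°C in buffer, DNase (about 0.12 U/µl), RNases A and T1, or both digests. Then I will stain with 1 µM QUMA-1 and DAPI, checking that the DNA really has gone. Unstained coverslips will supply my baseline.

I want nuclear and cytoplasmic readings separately. For each, (buffer-only − digested)/(buffer-only − unstained) tells me roughly what an enzyme removes. If signal outlasts both, I should suspect nonspecific binding or unfinished digestion. Only what is RNase-sensitive and DNase-resistant goes into my figure as candidate RNA quadruplexes.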